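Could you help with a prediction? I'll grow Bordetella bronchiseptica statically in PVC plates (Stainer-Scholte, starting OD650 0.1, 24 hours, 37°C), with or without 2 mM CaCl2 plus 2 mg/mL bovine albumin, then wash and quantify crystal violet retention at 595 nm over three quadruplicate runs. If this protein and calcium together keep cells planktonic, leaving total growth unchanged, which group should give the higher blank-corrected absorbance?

Let's start with what the plate reader sees. Crystal violet stains cells and matrix that remain on the PVC after washing, which for static Bordetella often means a ring near the air-liquid interface. Planktonic cells leave with the medium. If both groups grow equally but the supplement keeps more cells in suspension, we have less attached material to stain in the supplemented wells.

Could the supplement add enough stain of its own to reverse that? Albumin adsorbs to plastic, and calcium can form some precipitate with the phosphate in Stainer-Scholte. However, an albumin layer amounts to roughly a microgram or less per well, which is little beside an established biofilm, and loose precipitate should mostly wash away. To flip the order, these deposits would have to bind more dye than all the lost biofilm did. That is unlikely, and blanking each group against its own sterile medium removes most of the contribution anyway.

We might also wonder whether something carried in the albumin, such as fatty acids, is the real inhibitor. At 2 mg/mL we have about 30 µM albumin, so bound fatty acids could reach roughly tens of micromolar, although the free concentration would be far lower. A contaminant would have to be quite potent to dominate. Even then, it would change our explanation for the cells staying planktonic, while leaving the direction of the reading the same.

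So we should expect the wells without added albumin and CaCl2 to give the higher blank-corrected absorbance at 595 nm. The supplemented wells should read lower, approaching the blank if attachment is strongly suppressed, because a smaller share of the same total growth stays on the plastic.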